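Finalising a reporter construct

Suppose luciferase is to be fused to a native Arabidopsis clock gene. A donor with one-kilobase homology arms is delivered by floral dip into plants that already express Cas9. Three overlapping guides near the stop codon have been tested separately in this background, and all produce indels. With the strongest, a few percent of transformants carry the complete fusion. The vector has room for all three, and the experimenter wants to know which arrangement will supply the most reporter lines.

The strongest guide should be used alone, in one cassette. Once targeting is efficient, adding either duplicates or different guides can lower precise yield severalfold without improving cleavage. Saturation of Cas9 and interference between complexes are possible explanations, though neither is established.

The loss is easily missed because a junction assay reports only one end of an insertion, and its positive rate can hold steady as intact alleles become scarce. Record junction positives separately, and define the precise rate, p, as the fraction of transformants giving the correct full-length product with primers outside both arms. Screening 3/p plants gives about a 95% chance of at least one event, which means 75 plants when p is 0.04.

Additional cassettes become worth trying where single guides give poor precise yields, roughly below one percent, or cannot be tested.

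This is a working rule drawn from few loci, and findings differ among laboratories. To check it, transform any expanded construct alongside the original, measure indels, and compare precise counts by Fisher's exact test.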